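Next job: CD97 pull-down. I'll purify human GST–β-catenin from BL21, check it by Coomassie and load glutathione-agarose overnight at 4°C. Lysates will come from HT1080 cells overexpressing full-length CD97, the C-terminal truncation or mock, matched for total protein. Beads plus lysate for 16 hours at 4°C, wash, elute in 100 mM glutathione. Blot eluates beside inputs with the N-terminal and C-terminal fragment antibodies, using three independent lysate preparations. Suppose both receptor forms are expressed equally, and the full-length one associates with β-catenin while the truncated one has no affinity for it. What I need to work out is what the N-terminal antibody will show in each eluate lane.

Let's draw the receptor first. A standard pull-down assumes that the epitope we detect is attached to the part that binds the bait. CD97 cleaves itself in its GAIN domain, so the N-terminal antibody sees an extracellular fragment, while β-catenin binds the separate membrane-spanning fragment on its cytoplasmic side. Could we lose the first during 16 hours of incubation? The two are held together noncovalently, but tightly, with a strand of the C-terminal fragment buried in the GAIN domain. In mild detergent at 4°C, we would need nearly complete dissociation to lose the band, and partial loss is much more likely. They will separate in SDS sample buffer.

Next, could an overexpressed membrane protein simply stick to GST or agarose? Some might, but the truncated receptor is equally abundant, carries the same extracellular region and meets the same beads. General stickiness should show up in that lane too, and after washing and competitive elution we expect it to be faint. GST-only beads would confirm this, but their absence does not change our prediction. We do need the 100 mM glutathione adjusted to about pH 8, since it is acidic.

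So we expect a clear N-terminal fragment band in the full-length eluate, broad from glycosylation and at roughly 70–100 kDa depending on isoform, matching its input band. The truncated eluate should show little or nothing despite an equally strong input. The mock eluate should also be essentially blank, and any endogenous CD97 would add only a faint band to those two lanes.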